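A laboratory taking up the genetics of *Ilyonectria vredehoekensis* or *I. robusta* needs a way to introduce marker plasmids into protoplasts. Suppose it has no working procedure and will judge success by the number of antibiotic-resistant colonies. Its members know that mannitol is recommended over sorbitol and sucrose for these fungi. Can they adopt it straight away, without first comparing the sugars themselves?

Yes. In these two species, buffers containing 200 g/L mannitol give tens of times more transformants than the same weight of sorbitol or sucrose, which give few or none. A reasonable expectation, drawn from a single isolate of each, is 10–40 colonies per 10 µg of plasmid.

To prepare the STC buffer, dissolve 200 g mannitol and 7.352 g CaCl₂·2H₂O in water, add 50 mL of 1 M Tris-Cl (pH 8.0), and bring to 1 L. Warm it if necessary and watch for crystals. Use it both to suspend the protoplasts and to make 40% PEG4000. That concentration matters, since all three sugars nearly or wholly fail at 20% or 60%. Let the cells recover in medium containing 220 g/L mannitol.

A quick regeneration test would actually mislead. *I. vredehoekensis* regrows several times better on sucrose, despite transforming so poorly in sucrose buffer. The laboratory should therefore begin directly with mannitol and 40% PEG4000, and reserve sugar comparisons for work on other genera.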